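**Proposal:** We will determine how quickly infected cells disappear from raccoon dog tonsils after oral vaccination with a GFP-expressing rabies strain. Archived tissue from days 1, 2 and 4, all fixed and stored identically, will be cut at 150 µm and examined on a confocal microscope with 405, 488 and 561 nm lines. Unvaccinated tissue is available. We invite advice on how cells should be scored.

**Review:** Uneven preservation would ordinarily be my first concern, but identical fixation and storage answer it.

The harder issue is that a single scoring rule must recognise both young and old infections. Two products of the same infection need not last equally long, and a rule that depends on the shorter-lived one loses sensitivity over the very interval being studied.

Here the tempting marker is GFP. In fox tonsils it coincides with viral nucleoprotein (N) on day 1, yet from day 2 some strongly N-positive cells lack fluorescence, probably because N collects in stable inclusions while soluble GFP is lost. If raccoon dogs behave similarly, green counts will overstate the speed of clearance. That is only a suspicion, since even the fox evidence is qualitative.

Please compare both markers on every sampling day before fixing the rule. Stain with rabbit anti-N, an Alexa 568 secondary and Hoechst, and set thresholds from unvaccinated and secondary-only controls. Find foci in the N channel, read GFP afterward, and tabulate double-positive, N-only and GFP-only cells per animal. If the N-only share rises with time, define infection by N alone and report GFP as an attribute of those cells.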